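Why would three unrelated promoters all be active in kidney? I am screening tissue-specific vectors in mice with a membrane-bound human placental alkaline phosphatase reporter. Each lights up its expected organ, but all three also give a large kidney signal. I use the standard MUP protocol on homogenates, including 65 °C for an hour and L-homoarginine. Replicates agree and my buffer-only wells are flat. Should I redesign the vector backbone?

The usual practice is to subtract buffer wells and credit whatever survives heat and homoarginine to the reporter, but that fails in mouse kidney, where plenty of endogenous activity can survive too. Your shared signal probably comes from the tissue itself, in which case a new backbone or capsid will not remove it.

Before cloning anything, give several matched mice vehicle alone and work up their organs alongside those of vector recipients. Use a placental phosphatase standard curve to express the rates as enzyme per milligram of protein. For each organ, compute net activity = vector mean − vehicle mean, with a confidence interval.

Then get a second line of evidence by staining reserved kidney, with vehicle and known positive tissues included, or by measuring reporter mRNA. You need both a net excess and this confirmation to call kidney positive. Equally high vehicle readings and negative staining justify leaving it out as background, provided you say so. Your present data cannot settle the matter either way.

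This effect is only thinly documented, so check it under your own strain and assay conditions.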